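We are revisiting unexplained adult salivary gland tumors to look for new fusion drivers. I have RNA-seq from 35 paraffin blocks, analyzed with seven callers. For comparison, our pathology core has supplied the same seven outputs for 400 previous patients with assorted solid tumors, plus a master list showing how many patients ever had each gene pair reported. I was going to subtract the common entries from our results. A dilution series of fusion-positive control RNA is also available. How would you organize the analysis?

Set the master list aside and recount from the seven outputs. "Ever reported" mostly reflects whichever caller reports most, so a true driver can look commonplace through that program's errors alone.

Standardize gene names and match unordered pairs, preserving who called each one, with orientation, breakpoints and reads. Start by requiring three callers within a sample, in your tumors and the core's.

Next compute, for each pair, the number of previous patients reaching three votes divided by 400. Filter above 10%, after confirming that the archive's commonest driver is much rarer. Keep per-caller frequencies alongside. A high value in just one means you should discount that vote and weigh the others. Check which callers agree, too, because noisy ones can share mistakes.

Then drop likely read-throughs (same strand, under 200 kb apart) and pairs for which no caller finds four reads. Known pathogenic pairs bypass these filters with two votes, and go to manual review with one.

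The recount is a reasoned remedy with little direct testing. Try it on your dilutions, then repeat without the bypass and note where true fusions disappear. That shows how a new driver would fare.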